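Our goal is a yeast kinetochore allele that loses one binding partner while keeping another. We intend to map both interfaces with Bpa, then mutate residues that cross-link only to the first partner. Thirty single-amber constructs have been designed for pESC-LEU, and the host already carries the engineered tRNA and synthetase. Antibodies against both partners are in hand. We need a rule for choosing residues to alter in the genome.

Each cross-linked band arises when a ribosome inserts Bpa at the amber codon and that residue later captures a partner under UV. Thus, signal is proportional to Bpa-containing protein × partner occupancy × capture efficiency.

Lower incorporation dims both partners' bands, but the weaker disappears first. A shared residue can then look exclusive, and mutating it may disrupt both interactions.

A sound selection rule therefore needs good incorporation. Stock pESC-LEU carries a leucine tRNA gene reported to impair it greatly, beginning 463 nucleotides upstream of the LEU2 start codon. Before making the thirty constructs, check that HpaI and SfoI cut only within that gene, drop out the fragment between them, and recircularize the purified backbone. Confirm the junction by sequencing and the marker by growth without leucine. The size of the effect is unreported, so test one mutant on both backbones to gauge it.

Next, require a Bpa- and UV-dependent control band for each partner. Then shortlist residues that capture only the first, and test the resulting alleles directly for both interactions.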